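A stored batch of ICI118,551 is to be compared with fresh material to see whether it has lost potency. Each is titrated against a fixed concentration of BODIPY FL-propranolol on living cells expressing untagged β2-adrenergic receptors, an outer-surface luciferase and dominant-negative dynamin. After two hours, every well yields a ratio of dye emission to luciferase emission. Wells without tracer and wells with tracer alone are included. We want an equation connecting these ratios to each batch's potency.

Luciferase transfers energy to nearby bound tracer, so the ratio minus its tracer-free background is approximately S = kNθ. Here k is a constant, N is surface receptor density and θ is tracer occupancy. For tracer concentration L and competitor concentration I, equilibrium gives

θ = L/[L + Kd(1 + I/Ki)].

Dividing by the tracer-only signal yields

S(I)/S(0) = [N(I)/N(0)]/(1 + I/IC50),

where IC50 = Ki(1 + L/Kd).

An ordinary fit assumes N(I) = N(0). Dominant-negative dynamin cannot ensure this, because it restricts removal while delivery continues. Whenever N(I)/N(0) exceeds 1 + I/IC50, the signal exceeds 100%. Low ICI118,551 concentrations do produce such a rise at room temperature, although increased N is an untested explanation and other pairs may differ. Deleting high points or fixing the plateau leaves the unknown factor in place.

The remedy is therefore experimental. Incubate both batches for two hours on ice, which suppresses trafficking and restores normal competition, and read promptly. Check for a monotonic decline, with a warm plate for comparison, and confirm that longer incubation preserves the IC50. Then fit one-site curves. The stored batch's relative potency is IC50(fresh)/IC50(stored).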